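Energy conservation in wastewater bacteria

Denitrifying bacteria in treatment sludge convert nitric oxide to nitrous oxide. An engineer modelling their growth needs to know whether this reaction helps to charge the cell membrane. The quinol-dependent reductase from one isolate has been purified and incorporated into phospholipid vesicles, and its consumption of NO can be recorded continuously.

Faster turnover after uncoupling indicates an opposing gradient, but valinomycin can conceal this by inhibiting the reductase directly. Susceptibility must be checked for each enzyme. First compare each ionophore with solvent using detergent-solubilised protein, where gradients cannot form. Then treat fresh vesicles solely with a protonophore that left activity unchanged, trying 10 µM CCCP first. Divide their rate by that of separate, solvent-treated vesicles at the same low NO concentration, around 5–10 µM. Higher NO can preferentially slow uncoupled vesicles, pulling the ratio misleadingly towards 1.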